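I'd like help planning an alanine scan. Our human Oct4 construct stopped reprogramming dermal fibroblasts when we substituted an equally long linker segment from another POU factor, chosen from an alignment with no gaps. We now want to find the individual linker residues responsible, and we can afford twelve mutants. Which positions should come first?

Spend your first construct on confirming the defect. If the donor's basic cluster is longer, your swap may have extended Oct4's, causing a loss that no linker alanine would reproduce.

Mark each whole cluster at the homeodomain's start, match their ends, and gap the shorter internally. Recut immediately before each cluster, retaining Oct4's and letting the length change. Compare old, new and wild-type proteins at similar expression, since this effect has little evidence across paralogs. If a defect remains, scan the positions that differ within the corrected linker.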